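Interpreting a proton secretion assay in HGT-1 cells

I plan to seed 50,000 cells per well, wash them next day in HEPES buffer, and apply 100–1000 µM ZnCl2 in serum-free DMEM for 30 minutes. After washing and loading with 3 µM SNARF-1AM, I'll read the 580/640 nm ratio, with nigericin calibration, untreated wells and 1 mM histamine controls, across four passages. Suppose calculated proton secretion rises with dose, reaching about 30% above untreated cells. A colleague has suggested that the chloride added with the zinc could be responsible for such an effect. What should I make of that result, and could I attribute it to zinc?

Chloride is a reasonable thing to consider, since it accompanies gastric acid secretion and affects intracellular pH through chloride–bicarbonate exchange. The amounts, however, are very unequal. Adding 100–1000 µM ZnCl2 supplies 0.2–2 mM chloride to DMEM that already contains roughly 120 mM. The largest increase is under 2%, which shifts the chloride equilibrium potential by less than half a millivolt, while the whole salt raises osmolarity by about 1%. Cells would need extraordinary sensitivity to turn that into a 30% response that persists through washing and dye loading. Zinc, by contrast, rises from trace levels by orders of magnitude.

Injury deserves more thought, because serum-free medium has no albumin to bind zinc, and SNARF reports intracellular pH, from which secretion is inferred. The exposure is short, though, and amino acids and phosphate in DMEM keep free zinc below the nominal dose. Injured cells also tend to acidify, whereas greater secretion is read as alkalinisation. Washing removes most extracellular zinc before the dye arrives, and the emission ratio largely cancels differences in loading and cell number. Toxicity is therefore an unlikely explanation for the graded rise, although viability at 1 mM is worth confirming.

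Provided histamine and the nigericin calibration behave as expected, the result can reasonably be attributed to zinc. It shows a dose-dependent increase of up to about 30% in proton secretion as calculated from intracellular pH, with doses reported as added ZnCl2, though it does not identify the transporter responsible. The added chloride is far too small a change to account for it. A 2 mM NaCl control would answer the colleague directly and should match untreated wells, but the interpretation does not depend on it.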